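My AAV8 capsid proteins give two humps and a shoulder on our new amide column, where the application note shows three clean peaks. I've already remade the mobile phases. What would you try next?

My best bet is the injection, since water is the strong solvent in HILIC and even a few microlitres can smear the VPs together. I'd work in this order:

1. Inject a quarter of your usual volume. If the peaks sharpen, keep aqueous injections to about 1 µL on a 2.1 mm column. For more signal, stack several at around 85% acetonitrile before running one gradient.

2. Condition the column, because fresh surfaces adsorb protein. Run five to ten injections of spare capsid or BSA, then a blank. Rising areas and improving shape point to this cause.

3. Check the acid and temperature against the note. Formic acid gives much broader peaks, so use 0.1% TFA, or DFA for MS. Heat weakens HILIC retention and can merge VP1 and VP2. The best setting may vary with serotype, so compare 25, 45 and 60 °C for resolution and recovery. Confirm that you have the 300 Å packing too.

4. Flatten the gradient to about 0.3% per minute across the elution window. If the VPs elute earlier than in the note, add an initial hold to allow for a smaller dwell volume.

If none of that helps, run RNase B. Poorly resolved glycoforms implicate the column or plumbing, so remake the fittings, then ask for a replacement. If they resolve well, your shoulder may be a real oxidised, phosphorylated or clipped VP, which intact MS can identify. CE-SDS is the fallback if you only need ratios.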